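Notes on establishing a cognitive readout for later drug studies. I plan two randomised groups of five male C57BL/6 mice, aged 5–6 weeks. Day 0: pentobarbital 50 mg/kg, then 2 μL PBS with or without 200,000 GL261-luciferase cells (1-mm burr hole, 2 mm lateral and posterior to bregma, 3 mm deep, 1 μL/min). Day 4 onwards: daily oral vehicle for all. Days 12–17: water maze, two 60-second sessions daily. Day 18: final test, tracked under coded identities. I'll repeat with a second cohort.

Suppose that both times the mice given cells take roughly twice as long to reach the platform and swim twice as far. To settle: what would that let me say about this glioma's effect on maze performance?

Time to reach the platform depends on route length and swimming speed. If time and distance both double, speed is about unchanged, so the mice given cells are taking less efficient routes. Could anaesthesia, drilling or the needle track be responsible? The PBS mice undergo the same procedure, with the same volume and twelve days of recovery, so any surgical impairment is shared and would not explain the gap. With randomisation, coded tracking and agreement between two cohorts, I could say that GL261-luciferase glioma at this site impairs water maze performance at days 12–18 relative to sham surgery. That gives me a usable readout for the drug studies.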